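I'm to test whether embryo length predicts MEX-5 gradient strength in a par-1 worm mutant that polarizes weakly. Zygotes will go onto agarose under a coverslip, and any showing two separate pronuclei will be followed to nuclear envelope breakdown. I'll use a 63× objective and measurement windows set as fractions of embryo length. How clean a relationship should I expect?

The obvious objection is that windows cover different regions in long and short embryos, but mine scale with length. More troubling is that I'll be interpreting differences between individuals, some of which will be handled during a delicate step and some after it. Where that step is already shaky, slight interference may add variation of its own, possibly because no safeguard remains to absorb it.

Two pronuclei can be seen before polarity is established, so part of my sample would finish establishing it under pressure. That can make results inconsistent, though the evidence comes from just one par-1 allele and gives no direction. I might get a diffuse cloud and wrongly decide that length is irrelevant.

I need embryos that polarized in the uterus and had reached at least pronuclear migration when first compressed. I'll log coverslip contact, check at once by transmitted light that the maternal pronucleus has started its journey, and drop anything younger or unclear. Before plotting ratio against length, I'll plot it against mounting stage. If the youngest accepted embryos stand apart or spread more widely, I'll set a later cutoff and collect a new set.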